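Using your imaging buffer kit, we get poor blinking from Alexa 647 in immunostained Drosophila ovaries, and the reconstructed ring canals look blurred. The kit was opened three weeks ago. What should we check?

My first suspect is oxidized thiol, which is common three weeks after opening and leaves too many dyes on at once, blurring dense structures like ring canals. Image the same sample in buffer made with fresh MEA, at 50 to 100 mM and pH 8. If blinking recovers, freeze single-use aliquots.

Otherwise, check these in order:

- Oxygen scavenging may be failing if the dye bleaches quickly. Use fresh enzymes and glucose, and fill and seal the chamber.
- The buffer may have acidified if blinking worsens during a session. Check that the pH is still 7.5 to 8.5, and replace the buffer every hour or two.
- The canals may be too deep if only superficial ones blink well. Separate the ovarioles, remove the muscle sheath, soak for 15 minutes in buffer and image within about 10 µm of the coverslip.
- Excitation may be too weak if molecules still overlap. Aim for 2 to 5 kW/cm², leaving the 405 laser off initially.

A thin Alexa 647 control, such as stained cultured cells, quickly separates these: good blinking there points to the tissue. If blinks are clean but the rings stay smeared, correct for drift and immobilize the egg chambers on polylysine. For deep canals, fall back on 5 to 10 µm cryosections.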